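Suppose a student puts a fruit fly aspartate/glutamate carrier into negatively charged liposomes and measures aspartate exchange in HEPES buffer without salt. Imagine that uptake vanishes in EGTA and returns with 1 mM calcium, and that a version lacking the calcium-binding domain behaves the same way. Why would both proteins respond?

**What could be happening?** Human citrin in such liposomes needs cations, and calcium or magnesium will serve, independently of its sensor. The fly assay may share that requirement.

**Is the reason known?** It is unsettled. Cations might stabilize vesicles, help filters retain them, or screen charge that repels aspartate.

**What should the student do?** Repeat with and without calcium, keeping free magnesium equal, initially around 1.5 mM. If stimulation remains, try more magnesium. Credit the sensor only if the response persists and an active sensor-free version lacks it.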